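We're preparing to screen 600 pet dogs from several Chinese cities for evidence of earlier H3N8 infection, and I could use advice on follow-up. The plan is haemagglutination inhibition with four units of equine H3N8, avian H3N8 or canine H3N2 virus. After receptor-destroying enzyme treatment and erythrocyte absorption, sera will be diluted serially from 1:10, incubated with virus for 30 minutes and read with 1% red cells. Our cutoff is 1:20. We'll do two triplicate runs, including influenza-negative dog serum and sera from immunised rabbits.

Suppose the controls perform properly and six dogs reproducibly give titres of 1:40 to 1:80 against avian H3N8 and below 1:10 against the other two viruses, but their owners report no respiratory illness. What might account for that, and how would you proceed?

The telling detail is that all six sera are below 1:10 against canine H3N2. That virus circulates in Chinese dogs and has an avian-derived H3, so cross-reacting antibody is a natural first thought. However, dogs infected with it should react at least as strongly with the canine virus as with the avian one. Yours show at least an eightfold difference in the opposite direction, with working controls, so H3N2 cross-reactivity is not a credible explanation. The negative equine result similarly argues against that lineage, while enzyme treatment, absorption and reproducibility make nonspecific effects unlikely.

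The best reading is that these six dogs, 1% of your sample, were previously infected with an avian H3N8-like virus. The owners' reports fit comfortably with that. Spillover infections can be mild or silent, a brief cough is easily forgotten, and antibodies persist for months after recovery. Contact with poultry, live-bird markets or raw poultry products would be plausible routes.

I would confirm the six by microneutralisation, alongside some negative sera, and add a neuraminidase inhibition assay to establish the N8 component. Then take repeat samples in two to four weeks, when stable titres would fit an older infection and a fourfold rise would indicate a recent one. Ask about bird contact, diet and travel, test other dogs in those households, and look for geographical clustering. Reserve RT-PCR swabs mainly for dogs with current signs or rising titres.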